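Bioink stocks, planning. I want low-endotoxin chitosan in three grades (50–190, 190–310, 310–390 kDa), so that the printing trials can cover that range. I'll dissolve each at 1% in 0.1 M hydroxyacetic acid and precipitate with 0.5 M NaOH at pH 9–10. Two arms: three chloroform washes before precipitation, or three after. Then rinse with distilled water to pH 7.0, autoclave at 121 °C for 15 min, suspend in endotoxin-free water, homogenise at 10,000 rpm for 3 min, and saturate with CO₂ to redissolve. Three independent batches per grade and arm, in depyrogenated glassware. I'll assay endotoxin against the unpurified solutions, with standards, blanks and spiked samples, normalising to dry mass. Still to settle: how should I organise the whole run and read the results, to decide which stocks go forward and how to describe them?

Protonated chitosan binds anionic endotoxin. Alkali removes that charge and precipitates the polymer, so wash order could affect removal. Autoclaving won't reliably destroy what remains. Could processing shorten the chains enough to merge my grades? Hydrolysis is fast in hot acid, but I'm heating a rinsed, neutral solid and briefly homogenising suspended particles. I expect modest shortening at most, with the grades staying in order.

I'll run three blocks, each with a fresh solution of every grade split into an unpurified reference and both arms, giving 18 stocks processed in randomised order. All rinse water must be endotoxin-free. Readings count only with valid standards, clean blanks and 50–200% spike recovery.

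I'll report EU/mg dry chitosan, log reduction and yield, comparing arms on log endotoxin with grade and block included. Stocks go forward if all three batches redissolve and meet a preset limit, say 0.5 EU/mL (0.05 EU/mg at 1%). Labels will give supplier's starting grade, wash order, concentration, endotoxin and the viscosity measured for printing.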